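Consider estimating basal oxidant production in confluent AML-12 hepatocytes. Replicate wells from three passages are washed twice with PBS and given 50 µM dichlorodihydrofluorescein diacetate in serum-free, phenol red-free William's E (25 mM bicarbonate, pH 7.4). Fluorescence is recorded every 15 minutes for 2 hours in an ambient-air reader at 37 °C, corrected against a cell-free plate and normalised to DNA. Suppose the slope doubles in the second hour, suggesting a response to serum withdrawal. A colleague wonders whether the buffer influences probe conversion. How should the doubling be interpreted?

Let's start with what holds this medium at pH 7.4. With 25 mM bicarbonate we need about 5% CO2, and our reader supplies room air. CO2 escapes from warm, shallow wells over tens of minutes, so we can expect roughly pH 8 or higher during the run.

Could bicarbonate itself affect conversion? It can support carbonate radical chemistry, but a constant effect would only scale the slope. The drifting pH matters more, because alkalinity speeds both probe hydrolysis and oxidation, plausibly enough to double the rate. Our cell-free plate subtracts the medium's share if it drifts identically, but it misses the effects of alkalinity on the cells and the probe inside them.

We also leave the diacetate present throughout. If the oxidisable form keeps accumulating, the curve can steepen even with constant oxidant production.

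We should therefore read the doubling as a probable assay artefact, driven by CO2 loss and perhaps continued loading, and cannot attribute it to serum withdrawal. Let's measure pH in spare wells at 0, 60 and 120 minutes, then repeat under 5% CO2 or in HEPES-buffered, low-bicarbonate medium. To test withdrawal, we can deprive cells for different periods beforehand, then load, wash and read them identically.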